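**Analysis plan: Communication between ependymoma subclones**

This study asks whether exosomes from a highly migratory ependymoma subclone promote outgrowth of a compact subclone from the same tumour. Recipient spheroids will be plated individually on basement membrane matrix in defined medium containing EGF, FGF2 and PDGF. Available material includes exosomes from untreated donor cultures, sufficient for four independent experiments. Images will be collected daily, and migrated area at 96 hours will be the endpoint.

A quick finding of "no effect" from addition alone could wrongly dismiss active exosomes, since endogenous vesicles and supplemented medium may already drive the response to its limit. Suppression and add-back are therefore prespecified.

**Prerequisite.** GW4869 will be titrated, including 10–20 µM. We will proceed only with a concentration that maintains viability for 96 hours and measurably decreases secretion per cell.

**Arms.** Spheroids will receive vehicle with liposomes (A), vehicle with exosomes (B), continuous GW4869 with liposomes (C), or continuous GW4869 with exosomes (D). DMSO will be equal throughout. Exosomal protein will be dosed at 10 µg/mL at 0 and 48 hours.

**Contrasts.** Using areas normalised to time zero, the primary estimate will be D − C. With experiments as replicates, we will test the interaction (D − C) − (B − A). The fraction rescued, (D − C)/(A − C), will be reported only if inhibition is clear.

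**Interpretation.** Rescue will indicate activity in secretion-limited recipients. Claiming donor specificity will require comparison with equal amounts of recipient exosomes under inhibition. Inhibition without rescue could reflect altered ceramide metabolism and will prompt RAB27A knockdown.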